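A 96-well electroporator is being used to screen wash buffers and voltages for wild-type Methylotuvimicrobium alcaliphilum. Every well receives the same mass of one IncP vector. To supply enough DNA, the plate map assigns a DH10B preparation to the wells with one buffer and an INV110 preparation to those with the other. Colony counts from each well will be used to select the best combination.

A colony arises when plasmid enters a surviving cell, escapes destruction and establishes itself. Below saturation, the expected count is roughly N = m × f × D × S × R. Here m is micrograms of DNA, f is the fraction plated, D is deliveries into surviving cells per microgram, S is the chance of remaining intact, and R is the chance of establishment.

Efficiency, N / (m × f), therefore ranks delivery conditions only when S and R are constant and above zero. In this species, DNA lacking Dcm methylation, or both Dam and Dcm, can give no colonies, possibly because cutting drives S toward zero. INV110 lacks both, so its buffer could look useless regardless of merit.

It follows that every screening well should receive one pooled preparation from a Dam⁺ Dcm⁺ host such as DH10B. Include no-DNA wells, repeat about three times and confirm colonies by PCR. Since evidence for the host effect is narrow, compare both preparations in spare wells under identical conditions.

The native plasmid may separately lower R for IncP vectors, even with conjugation. If counts stay low throughout, test a cured recipient, whose advantage in electroporation remains inferred.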